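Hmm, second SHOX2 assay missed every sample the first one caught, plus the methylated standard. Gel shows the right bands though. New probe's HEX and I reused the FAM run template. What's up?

Most likely the run was reading FAM and your signal is in HEX. The right bands mean the PCR worked, and a blank methylated standard points to detection. Open the run file, assign HEX to those wells (or VIC if HEX isn't listed), and reanalyze. Many instruments record every channel regardless of the plate setup, so the curves may already be there. If yours collected only FAM, rerun the standard and a no-template control with HEX enabled and acquisition on during the annealing and extension step. If you still have a sealed plate, an endpoint HEX read against the no-template wells can give you a quick yes or no, though no Cts.

If HEX was recorded and still shows nothing, look at the raw traces. HEX is usually dimmer than FAM, so an inherited manual threshold can sit above real curves. Reset the threshold and baseline, and check that the passive reference matches your mix, choosing none if it has no ROX. Your instrument may also need a HEX or VIC calibration.

If the raw traces really are flat, suspect the probe. Check that it went in at about 200 to 250 nM, and that it matches the converted, methylated version of the strand your primers amplify. The two strands are no longer complementary after bisulfite, so a probe designed on the wrong one gives exactly this result. The old template's annealing temperature could also be too high for the new probe, so try a gradient from 56 to 62 °C on the standard.

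To test the probe itself, digest a little with DNase I and compare its HEX fluorescence with undigested probe. A clear rise shows that the dye, quencher and optics work, leaving binding as the problem. If there's no rise, or the instrument can't read HEX, reorder it in FAM. Save the patient DNA until the standard gives a proper curve.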